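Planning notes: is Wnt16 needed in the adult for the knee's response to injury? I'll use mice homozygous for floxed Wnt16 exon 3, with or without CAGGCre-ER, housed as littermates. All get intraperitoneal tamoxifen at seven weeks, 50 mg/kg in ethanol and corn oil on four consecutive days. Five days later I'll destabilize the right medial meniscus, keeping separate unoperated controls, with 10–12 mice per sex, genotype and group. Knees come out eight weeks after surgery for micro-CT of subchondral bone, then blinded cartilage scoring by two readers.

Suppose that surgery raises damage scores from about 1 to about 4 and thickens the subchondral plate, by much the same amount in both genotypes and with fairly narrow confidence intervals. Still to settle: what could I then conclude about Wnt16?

Let's start with what separates our two groups. They are littermates with the same floxed alleles, tamoxifen and surgery, so the differences are Cre and whatever it deletes. With a null result, we first ask whether it deleted enough. Cartilage has no vessels, so could it have escaped? Tamoxifen and its active metabolites are small and lipophilic, mouse cartilage is very thin, and systemic dosing routinely activates CreER in chondrocytes at this age. Some mosaicism is plausible, and spared cells could supply their neighbours, but hiding a major effect would probably take substantial survival of the gene. Four doses with a broadly expressed driver make that the less likely reading. Leftover protein is a smaller worry, since Wnt16 is low in resting cartilage and rises after injury, by which time we have removed its template.

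Next, does tamoxifen really cancel? It affects bone and will not have wholly cleared five days later, so it could shift both groups. To erase a genotype difference, though, it would have to substitute for Wnt16 or flatten the injury response. We have a brief pulse, eight weeks of disease, and clear plate thickening against equally treated unoperated mice. A score of about 4 also represents a clear response, and on the usual summed scale it leaves plenty of room to move either way.

So we can conclude that inducing Wnt16 deletion in young adult mice has no substantial effect on cartilage damage or subchondral thickening eight weeks after this injury, which suggests that Wnt16 is largely dispensable for those responses. We should report the genotype-by-surgery interval for each sex as the limit on any missed effect, and document exon 3 loss in cartilage and bone to support the claim. Developmental roles, later disease and compensation by other Wnts remain open.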